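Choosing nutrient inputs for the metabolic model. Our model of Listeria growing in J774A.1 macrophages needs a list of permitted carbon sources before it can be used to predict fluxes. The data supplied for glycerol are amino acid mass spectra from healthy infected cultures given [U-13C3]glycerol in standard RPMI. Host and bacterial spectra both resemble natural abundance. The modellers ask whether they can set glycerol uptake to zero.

Setting uptake to zero would turn a possible delivery failure into a biological constraint, forcing the model to assign that carbon to other nutrients. Standard RPMI contains 11 mM glucose, and even 2.5 mM can eliminate glycerol labelling here.

1. Mark these data as uninformative, because an unlabelled host gives no assurance that tracer reached the bacteria.
2. Grow fresh macrophages with glucose, then wash them at infection into glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine. Use wild-type bacteria, which should become labelled.
3. Stop after about six hours, since extended deprivation damages the host.
4. Compare viability, bacterial counts and labelling with a glucose-fed infection. This also checks the glucose effect, for which evidence is limited.
5. Measure both protein fractions and correct for natural abundance. Permit uptake if bacterial enrichment clearly exceeds host enrichment, because that points to direct use. Confirm with a glycerol catabolism mutant.
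6. Leave the flux in glucose-fed cells unresolved. Withdrawal may increase glycerol use, and the assay misses unlabelled glycerol from the host.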